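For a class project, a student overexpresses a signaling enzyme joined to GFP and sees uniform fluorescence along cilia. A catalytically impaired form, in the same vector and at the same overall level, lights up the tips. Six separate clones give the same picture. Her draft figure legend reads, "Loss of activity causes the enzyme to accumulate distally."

1. How can such bright tips arise?

   The mutation may alter trafficking. Alternatively, it may let the fusion concentrate enough for weak attraction between GFP molecules to retain it.

2. Why can't her controls separate these explanations?

   Every clone contains GFP, and the active fusion may never become equally concentrated at tips, despite equal overall expression.

3. What must she do before keeping that legend?

   She must compare both forms again with an unrelated monomeric tag, at similar expression. Persistent mutant enrichment supports her statement, whereas its disappearance suggests that the tag contributed.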